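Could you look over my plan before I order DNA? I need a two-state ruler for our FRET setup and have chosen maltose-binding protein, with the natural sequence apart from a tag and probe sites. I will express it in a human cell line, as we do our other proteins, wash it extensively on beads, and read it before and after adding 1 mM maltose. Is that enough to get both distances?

Change the order to include W340A. From human cells, the natural pocket is likely to come out already shut, apparently around a cellular ligand that even ion exchange leaves in place. You would measure the closed distance twice.

The mutation loosens binding, so raise your maltose to 10 mM; your planned dose would fill only 78% of sites. Titrate first, and call the starting state open only if FRET shifts about as predicted and levels off. That check matters because the ligand explanation rests on sparse evidence.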